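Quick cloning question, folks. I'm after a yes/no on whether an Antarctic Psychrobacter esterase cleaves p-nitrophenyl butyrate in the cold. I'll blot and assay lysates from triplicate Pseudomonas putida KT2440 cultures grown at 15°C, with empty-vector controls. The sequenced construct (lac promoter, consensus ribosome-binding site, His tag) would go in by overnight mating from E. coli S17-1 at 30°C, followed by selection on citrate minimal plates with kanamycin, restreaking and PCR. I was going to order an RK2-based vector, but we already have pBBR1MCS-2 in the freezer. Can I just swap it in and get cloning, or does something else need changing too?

The construct first has to leave S17-1. That donor supplies RP4 transfer functions from its chromosome, and pBBR1MCS-2 carries a mobilisation region that works with them, so no helper strain is needed. Once in KT2440, the plasmid replicates from its own broad-host-range origin, and its kanamycin marker matches the planned selection.

After mating, the plasmid sits in both donor and recipient, making both resistant. Donor carryover would matter on rich medium, but E. coli cannot ordinarily use citrate aerobically, and S17-1 is also auxotrophic. Citrate minimal plates therefore select the Pseudomonas, while restreaking and PCR deal with residual donors and colonies lacking the insert.

The gene must next become protein. The lac promoter is active in KT2440, and neither this host nor the vector supplies the E. coli Lac repressor, so no inducer is required. The construct brings its own ribosome-binding site and tag. Copy number may be higher than with an RK2 vector, which could add some burden, but a moderate-copy plasmid with this promoter is unlikely to overwhelm the cells, and a yes/no result does not require a particular expression level.

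A cold-adapted esterase might unfold during mating at 30°C. Only the DNA needs to survive that step, however, because the assayed enzyme is made afresh during growth at 15°C. It could still be degraded or fold poorly in a foreign host, but those risks apply with either backbone. The planned blot will reveal absent protein, although a band without activity would remain weaker evidence than a positive result.

In the lysate, p-nitrophenyl butyrate can be cleaved by the introduced enzyme, by native esterases or by spontaneous hydrolysis. Empty-vector lysates capture the latter two routes, and triplicate cultures show whether activity above that background is reproducible.

No step from transfer to colour formation depends on having an RK2 replicon. Swap in the pBBR1MCS-2 from the freezer and start cloning, with no other changes.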